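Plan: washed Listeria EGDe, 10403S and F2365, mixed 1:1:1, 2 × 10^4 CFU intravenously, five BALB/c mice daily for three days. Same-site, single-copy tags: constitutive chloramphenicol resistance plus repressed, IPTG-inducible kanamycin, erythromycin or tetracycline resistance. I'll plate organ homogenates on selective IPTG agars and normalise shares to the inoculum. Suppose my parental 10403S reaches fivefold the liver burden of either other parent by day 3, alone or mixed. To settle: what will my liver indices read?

I'll picture one tagged bacterium. It is washed, waits in buffer, enters the blood and is captured in the liver within minutes. If it survives, it spends three days dividing inside cells, encountering neither antibiotic nor IPTG.

Could its tag slow it down? It makes the same chloramphenicol resistance protein as its competitors, from the same site, while its distinguishing gene stays repressed. Creating or erasing a fivefold gap takes about 2.3 doublings, roughly a 10–20% growth difference over perhaps 12–20 generations. Leakage from a silent single-copy gene is very unlikely to cost that much.

Then my bacterium is homogenised, diluted and spread on agar, meeting inducer and antibiotic together. All three drugs attack translation, so could it be stopped before making its resistance protein? IPTG acts within minutes, repression is slightly leaky, and drug action at ordinary selective concentrations is not instantly complete. Erythromycin and tetracycline mainly stall growth, leaving time to recover. Kanamycin is less forgiving, but I'd expect mostly a short lag. Any consistent plating loss also cancels against an inoculum counted on the same agars, so only a large loss specific to liver-derived cells would mislead me. Checking that the three counts sum to the chloramphenicol-only count would expose that.

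I expect my day 3 livers to reflect the parental 5:1:1 ratio, with about 71% 10403S and 14% each of the others. Dividing by input shares of one third gives indices of about 2.1 for 10403S and 0.43 each for EGDe and F2365, a pairwise advantage of about five.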